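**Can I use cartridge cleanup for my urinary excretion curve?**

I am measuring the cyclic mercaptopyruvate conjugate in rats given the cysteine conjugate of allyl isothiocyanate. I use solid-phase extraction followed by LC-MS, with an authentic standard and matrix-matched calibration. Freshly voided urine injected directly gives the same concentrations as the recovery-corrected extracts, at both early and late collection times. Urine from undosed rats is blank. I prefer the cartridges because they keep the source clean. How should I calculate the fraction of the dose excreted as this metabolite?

**Best answer:** Most people would multiply concentration by urine volume, and that is right here. Cleanup can inflate this metabolite when a sample contains its 4-amino analogue, 0.984 Da lighter, which converts spontaneously during purification. You would then find more product after extraction than in fresh material. Your direct injections already agree with your extracts, so the cartridges are adding nothing measurable.

Keep your procedure. Multiply each recovery-corrected molar concentration by the volume for that interval, sum the amounts, and divide by the moles dosed. Plot the running total against time for your curve.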